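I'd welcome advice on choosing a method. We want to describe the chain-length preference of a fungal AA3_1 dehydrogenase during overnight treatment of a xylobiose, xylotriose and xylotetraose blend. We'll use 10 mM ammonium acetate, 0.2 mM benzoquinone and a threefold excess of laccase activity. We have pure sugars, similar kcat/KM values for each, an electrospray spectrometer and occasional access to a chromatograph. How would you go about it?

People often worry first about buffer salts fouling the electrospray source, but your dilute ammonium acetate is volatile. Pay more attention to the distance between what you have, which is a set of separate measurements, and what you want, which is the outcome of a contest. The formula connecting them works only if the apparent constants keep their proportions in the new setting, and the constants themselves can't tell you that.

Using yours, you would call the enzyme almost indifferent to length, and might miss a severalfold preference for the triose and tetraose. That mismatch occurs with one AA3_1 enzyme, although its cause and its generality are both unknown.

Treat equal consumption as a hypothesis, then, and follow each substrate and product in the working blend. Run 5 mM of each sugar, singly and combined, in triplicate. Begin near 1 mU of dehydrogenase per micromole, tripling both enzymes for the blend, and sample after 1, 3, 7 and 24 hours.

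Screen in negative mode with ammonium chloride, where each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Estimate conversion from peak heights as product/(product + substrate). This can read about 20 percentage points high midway, so use your chromatograph time to calibrate it. Then report preference from the corrected partial conversions, f, as ln(1 − fA)/ln(1 − fB).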